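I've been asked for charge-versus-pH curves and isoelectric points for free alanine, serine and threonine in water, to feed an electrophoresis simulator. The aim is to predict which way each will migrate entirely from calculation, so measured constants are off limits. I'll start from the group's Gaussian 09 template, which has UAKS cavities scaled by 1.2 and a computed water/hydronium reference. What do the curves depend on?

Each isoelectric point averages two pKa values, so any shared bias survives. Unfitted IEF-PCM runs roughly two units high with this template, enough to mispredict migration. D-PCM takes most of that away, but only with escaped-charge compensation, so `ICOMP=4` is the line I mustn't forget. I'll allow for leftover pKa errors of about two units. On the lowest IEF-PCM conformers, and on water and hydronium, I'll run M06-2X/`6-311++G**` single points (no ωB97X-D) with `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, that compensation, the template's radii and `Surface=SES`. Then I'll build the curves from pKa = ΔG/(RT ln 10) − 1.74.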